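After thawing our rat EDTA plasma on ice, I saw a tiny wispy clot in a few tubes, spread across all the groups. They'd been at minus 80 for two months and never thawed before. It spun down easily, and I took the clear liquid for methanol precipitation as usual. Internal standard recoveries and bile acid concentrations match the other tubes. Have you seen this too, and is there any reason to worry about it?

There's no reason to worry, and I would keep those samples in the analysis. Small wisps are common in thawed EDTA plasma, even on the first thaw. They are usually fibrin or cryoprecipitate, which is fibrinogen and associated proteins that come out of solution in the cold, and thawing on ice favors it. Two months at minus 80 is well within normal storage for bile acids.

Spinning it down and taking the clear liquid was the right thing to do. Bile acids in plasma are mostly carried on albumin and lipoproteins, which stay in the liquid, and the methanol would have removed the wisp's proteins anyway. Your matching internal standard recoveries show that extraction and detection behaved normally, and the matching concentrations suggest nothing meaningful left with the pellet. With the affected tubes spread across groups, there is also no sign of a bias in your comparison.

The main practical nuisance is that a strand can block a pipette tip and give you a short aliquot. For the next batch, let every tube thaw completely, vortex briefly, and spin at about 10,000 g for 5 minutes at 4 degrees before pipetting, so that they are all treated alike. At future collections, filling EDTA tubes to the mark and gently inverting them eight to ten times straight away will reduce fibrin formation.

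Note which tubes had it in your sample log and carry on. There's no need to re-extract or rerun them.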